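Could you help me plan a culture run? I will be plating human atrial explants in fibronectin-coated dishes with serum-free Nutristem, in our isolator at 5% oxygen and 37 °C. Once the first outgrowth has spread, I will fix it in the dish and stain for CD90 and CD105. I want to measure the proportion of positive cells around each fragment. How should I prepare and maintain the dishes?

Coat the dishes with fibronectin once, before plating, as you normally would. Initial outgrowth is robust under these conditions. Trouble arises when serum-free atrial explants in an isolator are harvested with enzyme and kept for another round. Yields then collapse even though cells can still emerge, and fresh fibronectin is needed for a good second harvest. Your culture ends when you fix the first outgrowth in place, so the original coating is enough. Feed on your usual schedule, then fix, stain and count.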